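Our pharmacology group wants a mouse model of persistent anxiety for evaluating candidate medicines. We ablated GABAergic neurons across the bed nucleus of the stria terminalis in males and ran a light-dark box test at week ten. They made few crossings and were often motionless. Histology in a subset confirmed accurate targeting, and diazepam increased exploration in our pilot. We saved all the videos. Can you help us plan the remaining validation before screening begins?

Your main validation should be EEG with synchronized video during the light-dark test. Removing these neurons can cause epilepsy within one to two months, probably by disinhibiting the posterior basolateral amygdala. Placement in a new environment seems to bring on seizures, and both the attack and the suppression afterward can reduce crossings. Accurate targeting offers no protection. Diazepam is also an anticonvulsant, so your pilot fits either explanation. How much seizures distort anxiety scores has not been established, and you will need to determine that here.

Begin with what you have. Check the husbandry records for unexplained losses, and score the videos, transfers included, blind to lesion and treatment. On the modified Racine scale, facial movements are stage 1, nodding is 2, unilateral forelimb clonus is 3, bilateral clonus with rearing is 4, falling is 5 and death is 6.

Next, fit ablated and control mice with frontal and parietal skull screws referenced over the cerebellum, and allow recovery. Sample at 1 kHz for several home-cage days, then keep recording as each mouse is carried to an unfamiliar box and tested. Include vehicle-treated animals, since diazepam could hide the problem.

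Calibrate event detection on baseline and control EEG. Overlay the immobile bouts, and look for spikes and for high-amplitude discharges with subsequent flattening, the signature of a generalized seizure.

Then tabulate seizure incidence for every group. Present crossings per minute and immobility twice, once using all the data and once omitting each seizure through to EEG recovery. A deficit that remains may still be a consequence of chronic epilepsy. Likewise, a short recording without events cannot rule out occasional or deep seizures.

If you want to probe the circuit's ordinary role, try reversible acute inhibition or an earlier time point, with the same monitoring. Until this is done, call the phenotype reduced exploration after ablation and state that seizures may contribute.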